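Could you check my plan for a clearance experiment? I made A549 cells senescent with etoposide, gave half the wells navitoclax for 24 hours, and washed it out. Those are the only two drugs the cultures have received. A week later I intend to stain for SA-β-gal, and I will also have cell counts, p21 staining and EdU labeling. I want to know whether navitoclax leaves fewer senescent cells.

Go ahead with the stain. It becomes misleading after a lysosomal inhibitor such as bafilomycin A1, which can suppress it for a week in cells that otherwise still look senescent. Navitoclax targets BCL-2 family proteins, and your cultures received no lysosomal inhibitor, so that concern does not apply.

Stain both arms and untreated controls together at pH 6, and score them blind. Multiply the positive fraction by the cell count to obtain positive cells per well. A lower number after navitoclax, supported by your p21 and EdU data, can be read as fewer senescent cells.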